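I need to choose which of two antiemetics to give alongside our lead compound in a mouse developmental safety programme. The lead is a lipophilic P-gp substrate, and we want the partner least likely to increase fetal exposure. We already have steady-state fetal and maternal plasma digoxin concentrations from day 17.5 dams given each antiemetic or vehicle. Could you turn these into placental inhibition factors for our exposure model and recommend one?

Hold off on choosing, because those data could make a substantial inhibitor look harmless. In mice, placental P-gp occupies a membrane between two syncytial layers. Gap junctions bridge the layers, and digoxin, being slim and slow to cross membranes, appears to travel through them unpumped. Halving P-gp activity would lift its ratio by under a fifth, which ordinary scatter can conceal. Your lead may be far more affected.

1. Repeat the measurement with paclitaxel. This change matters most. It enters membranes readily and is wider than the roughly 1.4 nm junctional pore, so the same inhibition should lift its ratio by about three quarters.

2. Include vehicle, each antiemetic at its intended exposure, and P-gp knockouts. Sample everything on day 17.5, since fetal albumin roughly triples over the preceding two days.

3. Begin with 3 µg/h subcutaneously for 48 hours and establish that concentrations are steady. Collect plasma, as whole fetuses add their own tissue P-gp. Expect normal fetal levels of only a few percent of maternal, and validate down to 0.2 ng/mL.

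4. Determine unbound fractions, fu, by equilibrium dialysis in every arm. Calculate (fetal concentration × fetal fu)/(maternal concentration × maternal fu). Otherwise, altered binding could pass for inhibition.

5. Divide each treated ratio by the vehicle ratio to get F, and the knockout ratio by the vehicle ratio to get R. Remaining activity is a = (R/F − 1)/(R − 1).

6. Check attribution by giving the antiemetics to knockouts and quantifying labyrinth MDR1A and MDR1B. An unbound ratio below one is insufficient, as it persists without P-gp.

7. Enter a, with its uncertainty, into your model, and favour the antiemetic preserving more activity.

The bypass is inferred from very few drugs, so confirm your choice with the lead itself. These factors will not transfer to humans, whose placenta has one syncytial layer.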